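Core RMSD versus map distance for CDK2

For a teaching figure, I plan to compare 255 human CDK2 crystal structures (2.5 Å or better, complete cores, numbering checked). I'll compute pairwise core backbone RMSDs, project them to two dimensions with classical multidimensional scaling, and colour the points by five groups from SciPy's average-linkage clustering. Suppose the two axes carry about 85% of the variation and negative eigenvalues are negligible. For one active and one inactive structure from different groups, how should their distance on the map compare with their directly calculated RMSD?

I need to work out what the projection preserves. Classical scaling finds coordinates whose Euclidean distances reproduce the input distances, in the same units. Separately superposing each pair can make RMSDs slightly non-Euclidean, but the negligible negative eigenvalues tell me that hardly matters here. Keeping two axes then simply discards components of each separation, so distances can shrink but cannot appreciably grow.

How much shrinkage should I expect? The 85% refers to squared distances summed over all pairs, and its square root is about 0.92. That is no guarantee for an individual pair, since an unusual structure could differ mainly along a discarded axis. For the map to show only half the RMSD, though, three quarters of that pair's squared distance would have to lie off the plane. The active to inactive change, involving the C-helix, lobe orientation and whatever part of the activation segment is in the core, is probably the largest source of variation and should lie mostly within the plane. Small differences within a group are more likely to be flattened.

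I also wonder whether the five groups depend on choosing average linkage. Another rule might split a group or reassign borderline structures, so I wouldn't present the colours as proof of exactly five conformational states. However, the clustering enters neither the RMSD calculation nor the scaling. Changing it would recolour points without moving them, so it has no effect on this comparison.

I therefore expect the map distance to be close to the directly calculated RMSD and slightly smaller, roughly 90% or more of it for a typical active and inactive pair. A 4 Å RMSD, for example, might appear as about 3.6 to 4 Å. With both axes drawn to the same scale in ångströms, students can reasonably read that separation as an approximate RMSD.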